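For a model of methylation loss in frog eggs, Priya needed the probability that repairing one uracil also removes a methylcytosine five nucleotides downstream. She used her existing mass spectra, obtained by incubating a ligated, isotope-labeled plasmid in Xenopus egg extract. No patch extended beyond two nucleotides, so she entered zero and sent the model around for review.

Patch distributions depend on the substrate's starting topology. Priya's ligation produced relaxed circles, which scarcely show long patches in egg extract, whereas supercoiled ones may often be repaired past her methylcytosine. She should give half her preparation gyrase and ATP for about three hours at 37°C, mock-treat the rest, repurify both and confirm supercoiling on an intercalator-free gel. After parallel repair reactions using her target sequence, she should run the model with each form's fraction of patches reaching that position. Both estimates belong in the report, since evidence is sparse and neither form is proven to represent chromatin.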